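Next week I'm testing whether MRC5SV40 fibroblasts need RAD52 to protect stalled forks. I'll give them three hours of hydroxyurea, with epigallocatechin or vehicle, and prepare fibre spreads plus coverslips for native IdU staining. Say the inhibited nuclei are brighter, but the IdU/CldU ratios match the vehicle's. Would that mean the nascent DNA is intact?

I couldn't say so from those ratios. In these cells, RAD52 inhibition leaves conventional tracts looking full length, while an S1 nuclease protocol reveals MRE11-dependent shortening. Brighter nuclei would be my cue to look further.

I need both cultures prepared three ways: spread directly, permeabilised and mock-digested, or permeabilised and given S1 (20 U/mL, 30 minutes, 37°C). If inhibited tracts fall below vehicle only with enzyme, ordinary spreading is missing single-stranded DNA. If buffer alone does it, that points to handling. I'll seed enough dishes for all six samples.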